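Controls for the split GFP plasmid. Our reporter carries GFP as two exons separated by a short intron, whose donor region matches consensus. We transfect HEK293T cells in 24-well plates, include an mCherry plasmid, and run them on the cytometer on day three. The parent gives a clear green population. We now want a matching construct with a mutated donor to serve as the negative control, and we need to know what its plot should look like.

In a transfected reporter with consensus flanks, a donor with either of its two "invariant" bases changed still gives many green cells, sometimes nearly as many as the parent. The flanks probably maintain U1 pairing, and abundant plasmid lets imperfect splicing clear the gate.

1. Check the last exon base and intron positions +3 to +6 against consensus, because these flanks determine whether one donor change is tolerated.
2. Mutate both +1 and +2, because darkness takes two hits. One donor change plus an altered flank is the backup design. Picking a single substitution that is rare in genomes is no substitute.
3. Transfect the candidates beside the parent, all with mCherry, so that failed delivery cannot pass for failed splicing.
4. Keep a construct whose green signal matches mCherry-only cells under identical gates. Record intensity too, since percent positive can saturate.

This guidance rests on one overexpressed intron in two cell lines, so do not skip step 3. Green cells do not prove normal splicing or use of the original junction, which require RNA measurements.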